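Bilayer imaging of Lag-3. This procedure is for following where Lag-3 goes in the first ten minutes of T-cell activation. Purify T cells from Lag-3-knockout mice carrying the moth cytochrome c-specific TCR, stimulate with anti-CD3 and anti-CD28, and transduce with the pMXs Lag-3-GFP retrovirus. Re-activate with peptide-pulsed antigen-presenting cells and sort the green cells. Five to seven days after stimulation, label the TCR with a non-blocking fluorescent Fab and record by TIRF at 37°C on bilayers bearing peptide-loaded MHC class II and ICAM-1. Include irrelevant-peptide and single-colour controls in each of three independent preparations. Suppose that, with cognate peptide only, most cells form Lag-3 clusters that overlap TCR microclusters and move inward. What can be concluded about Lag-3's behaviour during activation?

Let's follow the green signal from the vector to the movie. First it is expressed from a retroviral promoter, so its level may differ from the natural one. Could excess protein create our result? It would have to form clusters only with cognate peptide, place them at TCR microclusters and move them inward. The same cells carry the same amount on irrelevant-peptide bilayers and don't do this. Activated T cells also normally express Lag-3, and the knockout background leaves no untagged protein to compete. Expression level could change brightness and the fraction recruited, but it is an unlikely source of the pattern.

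Next the protein goes to the surface or into intracellular stores. TIRF sees roughly the nearest 100 to 200 nm, so vesicles approaching the contact could look like clusters. To explain the result, though, they would have to track numerous TCR microclusters as these travel inward in most cells. Vesicles may add some spots, particularly later at the centre, but are a poor explanation for sustained joint movement.

At the surface, metalloproteases can shed the ectodomain, leaving a cytoplasmic GFP tag on the remaining stub. Some green signal may therefore not be intact receptor. Stubs cannot bind MHC class II, so they would more plausibly add background than dominate antigen-dependent clusters. At the detector, our single-colour controls cover bleed-through, and the monovalent Fab avoids cross-linking the TCR.

We can conclude that, in these previously activated T cells, antigen recognition recruits tagged Lag-3 into clusters that coincide with TCR microclusters and travel towards the synapse centre within the first ten minutes. That places Lag-3 where it could regulate early signalling. It doesn't establish direct binding to the TCR, inhibition at those sites or the amount of endogenous Lag-3 recruited.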